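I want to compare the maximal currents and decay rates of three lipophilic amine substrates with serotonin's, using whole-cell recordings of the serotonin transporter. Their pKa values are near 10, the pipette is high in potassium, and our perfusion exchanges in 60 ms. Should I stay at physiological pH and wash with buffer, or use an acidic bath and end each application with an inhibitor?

The choice turns on whether your compounds stay where you put them. A molecule with a membrane-permeant form loads the cell during exposure, and the cell becomes a source once the bath is clean. Fast perfusion cannot empty that store.

At pH 7.4, enough of each amine may enter uncharged to inhibit the transporter from within, then escape and stimulate it again. All three could pass for weak, slowly released substrates without being either. Not every lab finds this, so check for it as you go.

Take your second route. Collect the main dataset, serotonin included, at pH 5.5 with 10 mM MES, leaving the pipette at 7.2. Confirm that serotonin's Km moves only modestly, from about 0.7 to 1.1 µM. Use five-second applications at −60 mV, normalized to 10 µM serotonin in the same cell.

Acid largely repairs the amplitudes, but the little amine that still enters can return, rebind and prolong the current. For decays, go from five to ten times Km straight into 100 µM cocaine, also at pH 5.5, and treat serotonin identically. Run buffer washes alongside as your check. The entire gap between your amines and serotonin can vanish in cocaine, and whatever vanishes should be attributed to rebinding.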